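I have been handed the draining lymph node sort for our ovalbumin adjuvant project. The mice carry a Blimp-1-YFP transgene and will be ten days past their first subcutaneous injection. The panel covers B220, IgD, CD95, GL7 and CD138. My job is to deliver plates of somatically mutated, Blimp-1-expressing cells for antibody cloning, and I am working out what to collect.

Normally I would require high GL7, but that risks losing mutated cells, since GL7 seems to fade as Blimp-1 builds. Ignoring it would admit germline cells. So I will plot GL7 against YFP within B220-positive, IgD-low, CD95-positive cells and keep the GL7-positive reporter-expressing ones. Where GL7 is low or absent, I will keep bright cells and discard dim ones, which should be mostly unmutated. That expectation comes from limited spleen work with another reporter, so I will first sequence both kept and discarded fractions against follicular B cell background.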